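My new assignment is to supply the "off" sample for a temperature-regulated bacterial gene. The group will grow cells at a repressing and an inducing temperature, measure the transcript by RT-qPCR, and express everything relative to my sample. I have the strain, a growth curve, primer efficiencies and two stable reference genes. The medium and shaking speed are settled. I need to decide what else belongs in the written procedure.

A rushed result could call this gene barely responsive when my baseline was already switched on. Some plastic vessels do that to vapA in Rhodococcus equi, enough to turn a contrast of hundreds into a few. Tight replicates would not reassure me, because tubes from one lot could share the bias.

I will therefore specify glass from the starter onward, with three independent cultures at each temperature. I will match harvest phase, verify pH and preserve RNA without leaving live cells standing in plastic.

The evidence is narrow, and my gene may be indifferent to its container. To find out, I will grow cells in several tubes from any proposed plastic lot beside glass at the repressing temperature, with equal fill and shaking.

Each gene's relative quantity is its amplification factor raised to (repressed glass Cq − test Cq). I will divide the target's quantity by the geometric mean of the reference quantities. A lot passes only if it matches glass within replicate variation, and that approval belongs to its recorded lot number alone.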